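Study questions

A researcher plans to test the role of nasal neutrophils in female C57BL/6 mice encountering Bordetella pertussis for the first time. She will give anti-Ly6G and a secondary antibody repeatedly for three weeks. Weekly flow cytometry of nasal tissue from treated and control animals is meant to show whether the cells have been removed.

Question 1. Why would a large drop in total neutrophils be insufficient evidence?

Answer. The total merges two populations. Under this treatment, Siglec-F+ neutrophils in the nose decline more consistently than Siglec-F− neutrophils, so she could overlook cells that remain. The outcome is not uniform across labs, and she should test it in her own model.

Question 2. What should she measure?

Answer. She should stain surface Siglec-F, then fix, permeabilise and stain Ly6G, whose surface epitope is hidden by the treatment. She then counts Siglec-F+ and Siglec-F− cells within the CD11b+ Ly6G+ tissue population. For each, percentage depletion equals 100 × (1 − mean treated count / mean control count). Controls must be infected, given isotype plus secondary, and harvested on the same day.

Question 3. What if only the Siglec-F+ subset's confidence interval clears her preset threshold?

Answer. Adequate depletion is then shown for that subset alone, and the counts do not explain why. She should report the subsets separately, avoid attributing any outcome exclusively to Siglec-F+ cells, and retain Siglec-F− cells as possible contributors.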